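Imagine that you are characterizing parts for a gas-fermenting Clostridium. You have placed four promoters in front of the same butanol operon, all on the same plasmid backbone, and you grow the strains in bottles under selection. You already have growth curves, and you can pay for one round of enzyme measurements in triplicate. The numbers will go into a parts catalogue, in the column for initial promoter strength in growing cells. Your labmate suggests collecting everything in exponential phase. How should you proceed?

Start by asking what the number will be used for. When we choose a production strain whose product keeps accumulating after growth, an exponential sample can mislead us. Enzyme levels that begin alike can diverge, and expression from a plasmid can fade even with antibiotic present. For that decision, we would put a single harvest in early stationary phase.

But this catalogue asks for initial strength in growing cells. Whatever happens later cannot change that quantity. Your labmate is right, and you should sample in exponential phase.

First, look at your growth curves and choose an equivalent point in exponential growth for each strain. A slower strain may reach it hours after the others, so follow optical density on the day.

Second, grow three cultures of each with the same gas supply, antibiotic exposure and pH regime. Take care over pH, because it can shift even early enzyme abundance, and you would mistakenly credit that shift to the promoter.

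Third, collect 15 to 50 milliliters per culture, toward the upper end if the cultures are thin. Chill the samples, pellet them at 4,000 times g for ten minutes at four degrees Celsius, and store the pellets at minus eighty.

Fourth, quantify every enzyme in the operon against peptide standards. Express each as nanograms per microgram of soluble protein, and add them to get the operon total. Measure a native carbon-fixation enzyme alongside them as a benchmark, though you should not assume that it stays constant.

Fifth, compare the mean totals and their spread across the four promoters. If one is unexpectedly low, test for plasmid loss or a deletion before calling that promoter weak.

Finally, enter the values with the growth phase and culture conditions beside them. You have measured what the catalogue asks for, and one exponential harvest was enough.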